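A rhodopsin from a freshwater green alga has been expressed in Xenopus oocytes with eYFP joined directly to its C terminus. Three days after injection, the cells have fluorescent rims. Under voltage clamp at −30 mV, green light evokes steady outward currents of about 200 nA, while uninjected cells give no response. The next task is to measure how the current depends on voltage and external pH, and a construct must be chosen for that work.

Keep the present fusion and record the voltage and pH series. The choice follows from how the signal arises. Pump current is I = N × q × r, where N counts surface molecules, q is charge moved per cycle, and r is cycling rate. Poor delivery lowers N, and a C-terminal tag can suppress r. Zero current would therefore be ambiguous, requiring both untagged protein and a version with an N-terminal leader and the Kir2.1 trafficking signal before the tag. Here I is about 200 nA, so both factors are adequate and no redesign is needed.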